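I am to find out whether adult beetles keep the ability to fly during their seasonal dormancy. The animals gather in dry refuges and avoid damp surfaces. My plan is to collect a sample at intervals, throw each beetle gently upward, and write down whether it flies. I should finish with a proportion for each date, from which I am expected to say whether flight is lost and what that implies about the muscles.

A quick run of throws could have me declaring capable beetles flightless and blaming muscles I never examined. Fully dormant *Luprops tristis* will not fly from a toss, yet fly off a wet tile en masse. That is known for one species at one site, so I should check for it in mine.

Why the difference? Probably wetness gives them a reason to leave, but that is not established. A throw might just end before a torpid or death-feigning animal rouses. The tile works on either account, so I need not settle this first.

I will place an earthen tile clear of a plastic tray's walls, half cover it with water and put 20 random beetles on the exposed surface. My cutoff will lie well beyond the slowest pilot takeoff. Alongside, I will toss 20 and put 20 on a dry tile, matching conditions and giving both tiles the same slippery barrier.

If tossing does as well, I keep it. If nothing flies, I check the setup with active beetles and dissect dormant ones. Otherwise I will use a tile that produces flight.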